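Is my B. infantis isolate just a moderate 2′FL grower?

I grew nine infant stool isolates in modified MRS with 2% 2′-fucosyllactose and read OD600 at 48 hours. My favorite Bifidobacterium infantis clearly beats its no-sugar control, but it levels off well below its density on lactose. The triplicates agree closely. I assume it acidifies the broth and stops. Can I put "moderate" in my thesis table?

More 2′FL can give fewer cells. Final OD may be highest well below 2%, and a reading at 2% can miss nearly half the attainable yield, however tight the replicates. A simple acid ceiling would make yield flatten as sugar increases, and one concentration cannot show you whether it does.

Hold off on the label. Set up 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% with identical inoculum and broth strength, including a known utilizer plus lactose and no-sugar controls. Record three biological replicates for about 72 hours, as growth sometimes resumes after a pause.

Find the highest blank-corrected final OD and repeat the run to confirm it. Your original condition fell short by 1 − (OD at 2% / peak OD). Put both readings and their concentrations in the table, noting whether the category changes.

If yield drops, check starting and final pH and leftover sugar, titrate lactose too, and try another supplier's 2′FL. The effect is thinly documented and unexplained, with pH still a possibility, so let your own curve decide.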